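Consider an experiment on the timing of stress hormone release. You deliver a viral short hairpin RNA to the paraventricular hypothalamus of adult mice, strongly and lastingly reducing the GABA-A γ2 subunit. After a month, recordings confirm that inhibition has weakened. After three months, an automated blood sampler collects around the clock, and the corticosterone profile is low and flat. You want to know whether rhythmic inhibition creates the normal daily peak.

A hormone profile arises from two things: how many neurons drive the system, and what each is doing. The sampler cannot separate them. Adult neurons deprived of γ2 can look merely disinhibited at four weeks and die by eight to twelve, so your early validation may describe cells that are gone when you draw blood.

Begin by predicting what a lesion would do. Losing these neurons should weaken the drive to corticosterone release, which fits your profile uncomfortably well.

Next comes the step that matters most. Set aside animals at roughly four, eight and twelve weeks. Stain for cleaved caspase-3 and count neurons independently of the viral label, since an electrode samples only survivors. Include a control hairpin vector to reveal toxicity from the delivery system.

Sample hormones early too, and compare the onset of flattening with that of degeneration. After cells die, you cannot attribute the profile specifically to signaling.

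Now, how do you test the rhythm? You replace the gene with a copy that stays on steadily. Combine floxed γ2 with a Rosa26 lox-stop-lox copy, and deliver Cre in adulthood, because developing circuits may compensate. Check for constant, near-normal protein at four times of day. Check that inhibitory currents remain but no longer differ between day and night, and that neurons survive through the final sample.

Finally, ask whether responsiveness or mean activity matters. Hold activity low with Kir2.1 in one group and high with NaChBac in another. Verify survival in both, and compare c-Fos after fasting and after two hours of refeeding to test responsiveness. A shared defect suggests that the ability to change activity is what counts.

Remember that the evidence for death is largely qualitative and comes from deleting one subunit in one nucleus. A knockdown might spare the cells, and your histology is how you find out.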